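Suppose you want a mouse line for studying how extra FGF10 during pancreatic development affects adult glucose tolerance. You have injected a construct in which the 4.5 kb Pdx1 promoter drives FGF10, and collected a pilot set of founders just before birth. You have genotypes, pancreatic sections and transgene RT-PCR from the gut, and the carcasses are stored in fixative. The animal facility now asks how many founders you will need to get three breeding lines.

Before you give them a number, open those chests. A founder has to breathe before it can breed, and with this construct you should expect severe lung malformation in about half, with death around birth.

Why would a pancreatic promoter do that? Lung also comes from foregut, responds to FGF10, and makes a little PDX1 around E12.5. That normally fades, but FGF10 apparently preserves the expressing cells, which then keep secreting it. This explanation rests on staining, and repressor elements missing from the fragment may contribute.

So inspect every pilot founder beside nontransgenic littermates, looking for enlarged lobes and widely spaced terminal branches. Section every lobe separately at several levels, because sometimes only one is abnormal. Confirm local production by transgene-specific in situ hybridization, and co-stain for FGF10 and PDX1. Recurrence among independent founders implicates the construct itself.

Now divide the lines you need by the fraction likely to survive. Three divided by one half gives six founders on average, before any other losses. Survivors may be weaker expressers, so consider an inducible design.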